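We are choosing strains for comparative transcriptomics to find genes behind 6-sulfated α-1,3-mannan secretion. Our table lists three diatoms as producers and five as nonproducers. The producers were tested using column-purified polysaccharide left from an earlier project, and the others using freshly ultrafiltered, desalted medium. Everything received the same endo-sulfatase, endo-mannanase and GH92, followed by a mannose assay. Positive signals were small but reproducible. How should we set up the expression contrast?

Every producer went through a column, and no nonproducer did. Your contrast may therefore separate sample preparations, because these enzymes can be wholly inactive in desalted exudate that contains mannan. Relabel the five as inconclusive before sequencing.

Reassay all eight from fresh filtrate using anion exchange. Start with a 1.35 M NaCl wash and a 2.5 M elution, verifying each strain's mannose-rich fractions through salt steps and acid hydrolysis. Desalt, then digest with excess enzymes in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts, subtracting undigested controls.

Your weak positives also make sense, since the main product is mannose-6-sulfate. Add an exo-acting mannose-6-sulfate sulfatase to release the mannose, or read reducing sugars by PAHBAH.

Evidence for the inhibition is sparse, so test each remaining negative directly. Pure mannan spiked into its eluate should give the same gain as in buffer; if it gives less, purify further. Build your contrast from confirmed positives and validated negatives, remembering that the latter could still make other mannans.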